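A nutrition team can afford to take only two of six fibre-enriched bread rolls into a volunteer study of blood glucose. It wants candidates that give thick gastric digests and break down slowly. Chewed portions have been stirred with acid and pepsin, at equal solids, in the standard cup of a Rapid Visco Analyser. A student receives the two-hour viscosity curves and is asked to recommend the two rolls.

Such curves arise from the resistance a paddle meets while turning through a cohesive chewed lump and thin liquid.

Question 1. Can the existing curves support the shortlist?

They cannot safely do so. In a smooth cup, the lump may be swept along intact, delaying breakdown and making the readings unrepresentative. The error's size and direction are unknown, so the rolls need remeasuring.

Question 2. What should change in the new runs?

The student should retain the full-sized paddle and fasten three upright plastic baffles (1 × 1 × 50 mm) to the wall, 120° apart. The lump then breaks against them in a gap near 1 mm. After checking rotation, attachment in warm acid and the absence of a riding lump, the student should run randomised triplicates, logging each second.

Question 3. How should the candidates then be chosen?

The student should favour high final baselines and late-ending spikes in the raw traces. Spikes probably signal caught fragments, but they are qualitative evidence, so wet-sieving should confirm breakdown. Neither measure alone predicts glucose release, so the shortlist remains provisional.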